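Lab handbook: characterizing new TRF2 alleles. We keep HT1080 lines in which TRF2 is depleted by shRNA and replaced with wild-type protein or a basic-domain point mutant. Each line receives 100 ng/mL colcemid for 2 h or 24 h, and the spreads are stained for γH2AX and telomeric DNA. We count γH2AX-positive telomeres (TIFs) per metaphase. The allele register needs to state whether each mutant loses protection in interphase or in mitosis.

Most people first call the 2 h count interphase damage and the subsequent rise mitotic. That requires mitotic deprotection to keep its usual lag of about four hours, which one TRF2 substitution can apparently shorten.

1. Score untreated interphase nuclei for every allele, because spreads cannot show when a focus arose. Count 45 nuclei, 15 spreads at 2 h and 30 at 24 h in each of three biological replicates.
2. Include control and knockdown-plus-vector lines. A negative interphase result is informative only if knockdown raises nuclear TIFs and wild-type rescue suppresses them.
3. Calculate mean mutant TIFs minus mean wild-type rescue TIFs within each assay and replicate. Never subtract nuclei from spreads, because detection and sister-telomere resolution differ.
4. Register a 2 h excess with normal nuclei as accelerated mitotic deprotection, since no interphase excess explains it. With raised nuclear counts, register it as possibly inherited, at least in part.
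5. Keep the usual subtraction when the excess appears only at 24 h, because that allele still requires prolonged arrest.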